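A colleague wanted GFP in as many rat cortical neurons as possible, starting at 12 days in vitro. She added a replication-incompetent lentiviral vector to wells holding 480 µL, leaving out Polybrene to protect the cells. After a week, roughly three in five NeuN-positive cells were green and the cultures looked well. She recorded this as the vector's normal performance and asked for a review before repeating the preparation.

Include hyaluronidase at 30 U/mL with the vector next time, and keep both on the cells for at least 48 hours. Omitting Polybrene was sensible, but vector alone probably misses receptive neurons at this age because their hyaluronan coat obstructs it. Digestion could bring coverage to around four in five without measurably increasing death.

She should prepare the bovine testicular enzyme that morning at 90 U/mL in complete medium. Each well should retain 320 µL minus the vector volume, then receive 160 µL of warmed stock followed by vector and gentle rocking. No wash is required. She can score GFP among NeuN-positive cells seven days later, as before.

The dose guidance rests on few replicates, so her first plate should compare 0, 10 and 30 U/mL, with propidium iodide and Hoechst staining on the third and seventh days. She should go no higher, as 100 U/mL can be harmful. If digestion alters the morphology or physiology she studies, she should reduce or omit it. Work requiring intact perineuronal nets rules it out.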